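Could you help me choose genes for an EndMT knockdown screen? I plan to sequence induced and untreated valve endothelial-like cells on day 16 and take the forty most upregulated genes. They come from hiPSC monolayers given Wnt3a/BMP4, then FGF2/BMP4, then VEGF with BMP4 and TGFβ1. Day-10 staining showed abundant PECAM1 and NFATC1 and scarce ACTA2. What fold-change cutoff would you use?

Secure the baseline before choosing a cutoff. Despite clean early staining, cells specified with BMP4 and TGFβ1 can become mesenchymal untreated, hiding the genes you want. Unless yours are proven stable, remake them in E6 with 100 ng/mL VEGF as the sole specification factor from day 4, continuing that dose in controls through day 16. Sequence day-10 cells too. Because results vary between labs, confirm that untreated day-16 cells keep PECAM1 and NFATC1 and cluster with day-10 cells, apart from induced cells. Then rank the significant genes by fold change.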